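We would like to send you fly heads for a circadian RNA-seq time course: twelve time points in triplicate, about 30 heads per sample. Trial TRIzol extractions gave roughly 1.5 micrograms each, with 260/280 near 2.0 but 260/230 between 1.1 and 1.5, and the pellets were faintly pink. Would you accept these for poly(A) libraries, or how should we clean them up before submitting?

These should be suitable for poly(A) libraries after one cleanup, provided the RNA is intact. Your yield is ample, since standard stranded kits work well with a few hundred nanograms. The low 260/230 most likely reflects guanidine or phenol carryover, and the pink is almost certainly eye pigment. Oligo(dT) selection removes much of both, but variable carryover is worth avoiding in a time course.

I would treat with DNase and use a small silica column, such as Zymo RNA Clean & Concentrator-5. Add an extra wash, spin the column dry, and elute in 20 microliters of nuclease-free water. RNAClean XP beads at 1.8 volumes are a good alternative if you prefer handling all 36 in a plate. Ethanol reprecipitation with two 75% ethanol washes is cheapest and removes salt, but pigment may remain. For heads you haven't extracted yet, spin out the debris before adding chloroform, then mix the aqueous phase with an equal volume of ethanol and load it directly onto the column.

Aim to submit at least 500 ng at 25 ng per microliter or more, measured by Qubit, because contaminants can inflate NanoDrop readings. A 260/230 above 1.8 is ideal, though I wouldn't repeat a cleanup for a slightly lower value in a dilute sample. Check integrity on a Bioanalyzer or TapeStation, bearing in mind that fly 28S rRNA splits into two pieces that run near 18S. The RIN can therefore mislead, so look for sharp peaks with little smearing. Degraded samples are best replaced, or failing that, the whole set can be prepared with fly-specific rRNA depletion.

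Try the cleanup on two or three trial extracts and send the traces before committing the full set. Then process all samples identically, in three batches that each contain one replicate of every time point in random order, so batch effects cannot mimic a rhythm. Store them at minus 80 °C and ship on dry ice, with the batches noted on the sample sheet.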